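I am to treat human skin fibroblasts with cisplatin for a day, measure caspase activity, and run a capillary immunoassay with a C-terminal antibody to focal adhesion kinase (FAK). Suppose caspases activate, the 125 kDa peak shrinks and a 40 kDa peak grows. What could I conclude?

I would be naming a peak by size and one epitope, and relatives sharing those get counted together. Two phages of similar density and shape can likewise pass for one until their genomes are examined.

My hidden relative could be FAK-related non-kinase (FRNK), which matches FAK's tail. I might report destruction where there is synthesis.

In mouse fibroblasts, DNA damage induces FRNK transcription while FAK falls independently. That may not happen in my cells, but reciprocal peaks and active caspases cannot exclude it. I could report only concurrent changes. Before mapping cuts, I'll disrupt an upstream FAK exon, preserve the FRNK unit, verify FAK's absence and repeat the treatment. A true fragment should vanish, whereas FRNK should remain, with a rise in its unique first exon by RT-PCR.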